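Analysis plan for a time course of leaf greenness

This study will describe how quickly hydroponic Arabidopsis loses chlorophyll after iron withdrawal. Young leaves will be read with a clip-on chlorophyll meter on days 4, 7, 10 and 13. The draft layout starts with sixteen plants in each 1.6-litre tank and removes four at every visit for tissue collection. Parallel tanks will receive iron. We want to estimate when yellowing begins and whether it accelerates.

The layout will be amended to hold solution volume per plant constant. As drafted, it rises from 100 ml to 400 ml as plants are harvested. Iron-starved roots import manganese and zinc through IRT1, and further manganese through NRAMP1, and these metals probably intensify chlorosis. Each harvest would enlarge the remaining plants' share, so a curve fitted against time could mistake the effect of thinning for accelerating deficiency.

1. We will grow each plant alone in 400 ml and assign whole vessels at random to harvest dates. This spacing favours strong symptoms, and no harvest will alter another plant's supply. Every date will have replicate vessels with and without iron.
2. We will record manganese and zinc provision as concentration × volume ÷ number of plants, and confirm that it matches across groups.
3. Iron will be the sole omission from the Hoagland recipe. Lowering manganese and zinc together would soften the symptoms, and a sulphate shortage could do so too.
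4. All vessels will be renewed on the same days. The influence of renewal is unknown, and leaving solutions to run down may remove more than iron.
5. Meter readings will come from leaves formed since withdrawal, once they cover the sensor. For calibration, discs from those leaves will be extracted in darkness in pure acetone. Total chlorophyll in µg/ml equals 7.05 × A661.6 + 18.09 × A644.8, where A is absorbance at the stated wavelength in nanometres. We will multiply by extract volume and divide by disc area.
6. We will model chlorophyll against day, iron treatment and their interaction, with vessels as replicates.
7. If the decline is slight, we will verify volumes and assay leaf manganese, zinc and iron before attributing it to contamination.

Support for the density effect covers few growing conditions. A preliminary run at 25, 100 and 400 ml per plant will establish its size in our cabinet.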